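A fluorescent antibody fragment tumbles more slowly when it catches its target, and an assay reads that slowing as binding. Yet DNA and RNA in a cell extract raise the reading without any target, probably by thickening the liquid.

Squeezing a legume protein gel is meant to test its protein network. But calcium can thicken the starting mixture enough to trap air, and heating enlarges the bubbles. The gel then tests soft, probably because of the holes.

Each measurement has a second input, so samples that differ in that input seem to differ in the property of interest.

Exercise.

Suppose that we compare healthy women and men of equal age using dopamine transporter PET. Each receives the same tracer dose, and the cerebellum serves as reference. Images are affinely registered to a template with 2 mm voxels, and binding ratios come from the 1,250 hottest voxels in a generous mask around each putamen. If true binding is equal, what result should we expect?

Solution. The groups differ in average head size, which may enter this score as nucleic acids and bubbles enter theirs. The direction must come from anatomy. Striatal volume scales roughly as intracranial volume^0.4, so stretching small heads to fit a template leaves their striata oversized. A fixed count then samples a smaller, brighter fraction of the structure. This inflates ratios in SPECT, and we should suspect that PET will likewise favour women, suggesting a sex difference that isn't there. Sharper images may change the size of the effect.

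Nucleic acids can be digested away, but head size has to be allowed for. Calculate DET, the native-to-template affine determinant, and plot the ratio against it within each sex. A rising trend supports the suspicion. Recalculate with N = round(1250 × DET^0.6) voxels per side, in masks comfortably larger than the largest N. Check that the trend flattens, and compare women and men of similar DET before interpreting any remaining gap.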